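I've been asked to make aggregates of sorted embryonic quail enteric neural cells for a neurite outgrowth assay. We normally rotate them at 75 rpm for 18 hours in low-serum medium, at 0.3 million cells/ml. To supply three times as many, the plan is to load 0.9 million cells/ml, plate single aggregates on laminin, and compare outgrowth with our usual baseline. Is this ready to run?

We would be scaling up by crowding, while counting on each unit to come out as before. When clusters draw on a shared supply and merge poorly, their size depends on how many get started. Crowding probably starts more at once, leaving less for each.

These aggregates do acquire a poorly adhesive shell of crest cells that restricts growth, but a shell can't make an undersupplied cluster any bigger. That explanation is untested, but the direction in quail is known: I should expect smaller aggregates, and more than three times as many. With fewer cells in each, sparser outgrowth could be blamed on the laminin.

So self-limiting growth won't hold size constant for me. Diameter at 18 hours is similar from about 0.17 to 0.5 million cells/ml, and falls at higher densities. I'll amend the plan to three times as many wells at 0.3 million cells/ml, counting after the cells recover from sorting and keeping volume, speed and time unchanged. Before plating, I'll size at least 50 aggregates to confirm that they match our usual ones.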